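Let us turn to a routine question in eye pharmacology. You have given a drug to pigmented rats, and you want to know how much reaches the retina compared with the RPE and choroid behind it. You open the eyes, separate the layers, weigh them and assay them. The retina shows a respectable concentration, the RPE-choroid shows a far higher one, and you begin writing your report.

That report may credit the retina with drug it never contained. Freshly peeled retina brings pigment along, and melanin hoards many drugs. When the neighboring tissue is a hundred times richer, one part in a hundred doubles your answer. Melanin absorbance barely detects that much, so judge the separation by histology.

The remedy is to firm the eye first. Take the aqueous and vitreous while it is still in the orbit. Then put the globe in two milliliters of ten percent neutral buffered formalin for ninety minutes at room temperature. Remove the front and the lens, quarter what remains, clear the vitreous, and lift the retina away.

Surely, you say, a small molecule will diffuse into the bath. Less escapes than you would predict. Pigmented eyes seem to keep most of it, although in albinos you may be down by a third to a half. This rests on little evidence, so test your own drug and strain. Fix one eye, leave its partner fresh, and compare whole posterior cups. That tells you how much stayed, though it cannot tell you in which layer.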